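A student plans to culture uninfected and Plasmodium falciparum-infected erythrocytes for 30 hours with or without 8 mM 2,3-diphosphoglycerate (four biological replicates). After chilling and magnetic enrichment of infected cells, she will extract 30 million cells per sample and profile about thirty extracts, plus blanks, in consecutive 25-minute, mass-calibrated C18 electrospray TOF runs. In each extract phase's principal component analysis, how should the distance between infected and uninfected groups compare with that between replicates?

Magnetic enrichment captures cells containing haemozoin, so the infected samples will consist mostly of erythrocytes carrying mature parasites. These digest haemoglobin, consume glucose many times faster than uninfected cells, and make membranes and nucleic acids. With equal cell numbers extracted, many metabolites should differ severalfold, and some will be detectable only with infection.

Could instrument drift rival that? Thirty 25-minute runs take 12.5 hours, plus blanks. Calibration keeps mass assignments stable, and although electrospray response can wander, a rough expectation for such a batch is 10 to 20%. That is far too small to create or conceal severalfold changes across many features.

In each extract phase, the distance between infected and uninfected groups should therefore be much greater than that between replicates, probably along the first principal component. Amino acids, peptides and nucleotides should contribute to separation in the aqueous phase, and lipids in the organic phase. The four replicates should cluster comparatively closely, with any effect of 2,3-diphosphoglycerate likely to be smaller than that of infection.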